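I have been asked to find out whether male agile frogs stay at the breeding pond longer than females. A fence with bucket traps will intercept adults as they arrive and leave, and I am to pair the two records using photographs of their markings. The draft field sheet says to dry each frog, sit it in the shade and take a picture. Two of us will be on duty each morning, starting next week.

A rushed analysis would lose the stays of frogs whose departure pictures failed to match, and could bias the comparison if those losses were uneven. Sitting tucks away leg markings. Drying and shade also leave shadows from muscles and skin bumps, which mask pigment and offer false features. I need water to suppress the shadows and gloss, and a consistent hold to display the legs.

I will rewrite the sheet this way.

1. I rinse the frog in its own washing bath, separate from the photography tray.
2. I fill a plain tray with just enough clean, amphibian-safe water to cover it, changing this whenever bubbles or dirt appear.
3. My partner takes the ankles and briefly lowers the frog under, back upwards. The legs are drawn gently behind it, never twisted or pulled straight, with fingers clear of the shin markings.
4. I shade the tray with an umbrella, let the surface settle and photograph the entire frog perpendicular to its back, without flash.
5. I keep the best frame and apply the most revealing of a few saved exposure curves, since a frog may darken or pale during its stay.
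6. I give all images the same orientation and select the body and legs, accepting fingertips rather than losing pattern.

Support for this comes from indoor pictures of a single population, so I must check it at our fence. I will search verified recaptures against a full-sized catalogue containing one true match apiece. The false rejection rate is the number ranked worse than k divided by the number queried. Its values at 1, 10 and 20 will set how many candidates we inspect. I will examine failures for features on shadows or background, and slip in frogs with no match to detect false acceptances.

Only then will I subtract arrival dates from departure dates and compare the sexes.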